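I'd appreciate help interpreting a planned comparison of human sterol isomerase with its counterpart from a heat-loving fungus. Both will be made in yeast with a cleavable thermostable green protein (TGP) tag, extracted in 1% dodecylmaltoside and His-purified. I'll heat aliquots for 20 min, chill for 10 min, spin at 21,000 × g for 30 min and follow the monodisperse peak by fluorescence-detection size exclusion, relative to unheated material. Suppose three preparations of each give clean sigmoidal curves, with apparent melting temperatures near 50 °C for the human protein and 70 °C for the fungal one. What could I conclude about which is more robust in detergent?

This assay measures how much fusion protein remains soluble, fluorescent and of the expected size after heating. The first question is whether the loss of signal belongs to the isomerase or to its tag. Ordinary green fluorescent protein begins to fail at roughly 70–80 °C, which would make the fungal midpoint suspect. TGP, however, retains fluorescence to roughly 85–90 °C, leaving useful headroom. Even some tag loss at the top of the curve would make the fungal protein look less stable, so it could not create the advantage.

The opposite concern is that a sturdy, soluble tag might keep damaged protein in solution, or that protein might refold during chilling. Either could place the apparent midpoint above the temperature at which native structure is first lost. However, unfolded membrane proteins in dodecylmaltoside usually aggregate irreversibly, and following the monodisperse peak excludes soluble aggregates as well as pelleted ones. Both proteins carry the same tag, and any such effect would have to favour the fungal one by about 20 °C to erase the difference. A differential shift of a few degrees is much more plausible.

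Retained lipid and detergent concentration also influence stability, and the two proteins may carry different amounts of yeast lipid or sterol through purification. With the same host, extraction and purification, and consistent curves from three preparations, accidental differences are unlikely to explain such a large gap. If the human protein suffers more from lipid removal, that is itself part of being less robust in detergent.

The supported conclusion is that the fungal isomerase is substantially more thermally robust in dodecylmaltoside, resisting irreversible loss of its monodisperse state by about 20 °C more than the human protein. That makes it the more promising candidate for purification and structural work. The values should be reported as apparent melting temperatures of the TGP fusions after 20 minutes of heating in that buffer, since they do not measure equilibrium unfolding or retention of catalytic activity.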